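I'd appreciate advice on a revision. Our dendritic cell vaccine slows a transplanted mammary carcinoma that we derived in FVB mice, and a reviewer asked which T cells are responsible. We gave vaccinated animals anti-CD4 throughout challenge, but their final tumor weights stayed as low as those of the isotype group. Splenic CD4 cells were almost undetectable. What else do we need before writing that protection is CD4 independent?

The usual next move is a repeat with more mice or more antibody. Neither helps if the carcinoma itself binds anti-CD4. Tumors sometimes express markers foreign to their lineage, so your injections could be removing immunity and attacking the tumor at once.

Begin at the cytometer. Test the depleting clone on the passage you implanted and on tumors dissociated from untreated animals. Block Fc receptors, gate away dead cells and host lymphocytes, and run isotype and spleen controls.

Also compare anti-CD4 with isotype in unvaccinated animals. Slower growth shows an effect unrelated to vaccination. If it persists in hosts lacking T cells, direct action is likelier than regulatory T cell loss.

Should the carcinoma stain, stop exposing it to that antibody. Challenge vaccinated and control CD4-deficient hosts, accepting that priming also changes, or compare immune T cell transfers with and without CD4 cells. Either needs validation in your model. If it is negative and depleted controls grow substantial tumors, ordinary depletion is interpretable. Until then, tell the reviewer that the role is unresolved.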